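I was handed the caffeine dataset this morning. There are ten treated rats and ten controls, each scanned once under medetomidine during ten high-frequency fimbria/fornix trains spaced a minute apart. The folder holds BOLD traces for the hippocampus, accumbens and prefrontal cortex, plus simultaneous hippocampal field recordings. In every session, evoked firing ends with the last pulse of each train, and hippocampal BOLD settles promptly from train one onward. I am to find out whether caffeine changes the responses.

Before averaging, I should consider whether these animals belong together. This kind of stimulation can set off afterdischarges in roughly half of sessions. When it does, the first hippocampal BOLD response stays elevated, and even the late responses differ in size. A group mean then depends on how many affected animals it contains, and I would have to classify sessions by their first response and compare within a class.

Here, though, firing stops with the stimulus in every session, and the first BOLD response is always brief. The direct recording and the indirect marker agree that there are no afterdischarges. Both groups have a fraction of zero, so there is no imbalance to shift the comparison. Splitting would only create arbitrary subgroups and cost me power. I will analyze all twenty rats in the ordinary way.

1. I will run the usual checks on motion and electrode placement with the treatment codes hidden.
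2. For every region and train, I will compute 100 × (signal / baseline − 1), with the mean of the preceding 12 seconds as baseline.
3. I will confirm that amplitudes have leveled off by train five, then average trains five to ten within each rat. I will look at train one separately.
4. From each averaged response I will take the peak amplitude and time to peak, giving one value of each per rat and region.
5. I will compare caffeine with control using Welch's t-tests, with a Holm correction across regions and measures.
6. I will plot the individual animals and report the group differences with confidence intervals.

In the methods, I will state that all sessions in both groups had brief responses and no recorded afterdischarges, and that they were analyzed together.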